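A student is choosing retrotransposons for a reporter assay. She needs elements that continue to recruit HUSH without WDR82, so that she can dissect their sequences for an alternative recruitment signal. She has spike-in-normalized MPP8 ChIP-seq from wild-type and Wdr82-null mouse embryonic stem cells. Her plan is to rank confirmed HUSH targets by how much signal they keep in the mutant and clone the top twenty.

**Question 1. What might her ranking actually select?**

It may select TRIM28-bound LTR elements, such as IAPEz, that have lost HUSH. MPP8 binds these independently of the complex and can increase as TASOR decreases. She could spend months mapping sequences that attract KRAB zinc finger–TRIM28 complexes.

**Question 2. How should she choose the twenty?**

She should profile TASOR, preferably endogenously tagged, in both genotypes and map TRIM28. Starting from wild-type peaks containing TASOR and MPP8, she should calculate normalized log2(null/wild type) for each protein, grouped by TRIM28 occupancy, repeat family and H3K9me3. Candidates must keep clear TASOR enrichment and should be ranked by TASOR retention. Fewer than twenty may qualify.

**Question 3. What should she conclude about an element that gains MPP8 but loses TASOR?**

It has lost HUSH and gained independent MPP8, so it comes off her list. Parallel gains at TRIM28-bound sites that never had TASOR would support this reading. Without TASOR measurements, HUSH retention at any TRIM28-bound candidate remains unresolved.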